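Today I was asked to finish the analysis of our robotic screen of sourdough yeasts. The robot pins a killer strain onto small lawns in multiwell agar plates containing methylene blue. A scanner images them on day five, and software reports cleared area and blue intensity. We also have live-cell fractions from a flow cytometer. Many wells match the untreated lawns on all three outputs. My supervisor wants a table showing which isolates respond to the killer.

Automation has still given me only measures of inhibition and death. A late, white, raised halo containing living, elongated cells could escape every output, so I cannot call those wells negative yet.

I will rerun them for longer, with matched wells pinned with the toxin-cured strain. Because halo timing is uncertain, a known halo-forming pair will set my endpoint. I will inspect for rings myself, then measure elongated-to-normal cell ratios by microscopy near each pin and farther away. Shape gets its own column, and I will credit the toxin only for changes absent from the cured wells.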